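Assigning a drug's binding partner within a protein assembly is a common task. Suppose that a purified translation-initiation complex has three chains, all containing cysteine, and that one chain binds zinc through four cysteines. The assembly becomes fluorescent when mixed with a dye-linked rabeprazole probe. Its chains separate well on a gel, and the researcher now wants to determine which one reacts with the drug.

The order of addition matters most. If labelling precedes thiol blocking, free cysteines have time to attack the disulfide adduct, leaving the target faint and a bystander fluorescent. N-ethylmaleimide (NEM) added first suppresses this exchange. Coordinated cysteines are mostly protected from it and still capture probe, apparently because the probe is activated at the metal.

Work at room temperature in pH 7.5 buffer lacking reductants and chelators. Incubate equal 10 µL volumes of 0.2 mg/mL protein and fresh 40 mM NEM for 10 minutes. Add 10 µL of 3 µM probe to the same tube. Stop 2.5 minutes later with non-reducing sample buffer and run the gel. A sample pretreated with 2.5 mM EDTA and 1% SDS should be dark, although EDTA alone does little.

These conditions serve for detection only, since NEM sacrifices some zinc sites and may eliminate sensitive ones. How much other complexes benefit remains uncertain. For each new preparation, run 0, 1, 10 and 50 mM NEM and settle on the smallest amount that yields sharp, selective labelling.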